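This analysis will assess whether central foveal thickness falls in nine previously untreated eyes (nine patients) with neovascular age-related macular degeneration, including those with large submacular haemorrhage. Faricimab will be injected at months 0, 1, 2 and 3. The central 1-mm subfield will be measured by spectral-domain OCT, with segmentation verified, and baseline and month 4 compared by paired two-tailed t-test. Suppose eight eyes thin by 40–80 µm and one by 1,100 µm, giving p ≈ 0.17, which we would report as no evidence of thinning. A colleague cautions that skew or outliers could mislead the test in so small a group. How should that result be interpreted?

Let's follow what these retinas go through. In eight eyes, faricimab reduces leakage, fluid is pumped away, and the fovea settles by 40–80 µm. The ninth has probably been lifted by a large submacular haemorrhage, which clears over months. With segmentation verified, its 1,100 µm fall is plausibly real, although some reflects natural clot resolution and its photoreceptors may still be damaged.

Now we see what that eye does to the test. Taking the other eight as averaging 60 µm, the mean fall becomes about 176 µm, but the standard deviation rises to about 347 µm. The standard error is then 116 µm, giving t of about 1.5 and p of about 0.17. The eye that thinned most has erased the significance. Had it thinned by only 60 µm, the result would be overwhelming, so our colleague's concern is decisive here.

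Could measurement noise explain the smaller changes? OCT repeatability is roughly 10–20 µm, well below these falls. And all nine eyes moved the same way, for which an exact two-sided sign or signed-rank test gives p = 2/512, about 0.004.

We should therefore not report no evidence of thinning. These data show consistent thinning, and the t-test misleads because one extreme value breaks its assumptions. We should specify a sign or rank test now, keep all nine eyes, plot their changes and report the median fall, roughly 60 µm. The haemorrhagic eye can be described separately, with its exclusion used only as a sensitivity analysis.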